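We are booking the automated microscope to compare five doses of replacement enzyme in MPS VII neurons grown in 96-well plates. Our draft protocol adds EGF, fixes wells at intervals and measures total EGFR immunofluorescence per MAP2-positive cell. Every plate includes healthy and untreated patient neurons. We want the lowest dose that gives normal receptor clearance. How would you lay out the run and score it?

Give half the wells to a second receptor before adding doses or replicates. Untreated patient neurons may already clear EGFR normally, leaving a flat dose curve even when the enzyme works. Clearance of the coxsackievirus and adenovirus receptor (CAR), which internalizes through rafts, can fail in those same cells and recover with treatment. Keep using neurons, because progenitors may handle both well.

Stimulate the CAR half with recombinant canine adenovirus type 2 fiber knob, starting at 200 ng/mL for 15 minutes at 4°C. Chase without ligand at 37°C and fix at 0, 0.5 and 2 hours, extending this if healthy neurons lose little signal. Permeabilize, stain, and include LAMP1 to check lysosomal arrival.

Score background-subtracted intensity over the whole cell, since receptor gathering into spots has not necessarily been degraded. Calculate 100 × signal at each time ÷ the same group's baseline signal. Plot each receptor against dose, and select the lowest dose that normalizes whichever is impaired.

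CAR is only lightly validated as a reporter, so first confirm a patient-control difference by immunoblot.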